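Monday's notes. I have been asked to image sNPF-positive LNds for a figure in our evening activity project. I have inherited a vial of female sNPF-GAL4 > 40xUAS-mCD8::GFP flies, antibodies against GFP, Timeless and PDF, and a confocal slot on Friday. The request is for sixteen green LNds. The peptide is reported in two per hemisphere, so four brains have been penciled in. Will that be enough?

I doubt it. That number describes the peptide, and this driver rarely labels LNds or s-LNvs, even with stained 40xUAS GFP. I should expect about none in females and under 0.5 of each per hemisphere in males. The evidence is slim, so I'll pilot both sexes, finding cells by Timeless and PDF around ZT20 before checking GFP. Then I'll need 16/(2rf) brains, with r positives per hemisphere and f the countable fraction. That probably means dozens of males. If r is near zero, I'll request another driver.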